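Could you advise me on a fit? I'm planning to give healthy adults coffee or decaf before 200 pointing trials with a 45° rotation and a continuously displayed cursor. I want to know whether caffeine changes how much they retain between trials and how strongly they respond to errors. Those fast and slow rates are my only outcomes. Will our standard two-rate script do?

Standard scripts treat noise as constant, so they miss the increase in trial-to-trial variance as people adapt. That becomes a problem when you want planning or execution noise estimates, in which case you would check the residual time courses and consider varying planning noise. Your outcomes, however, are retention rates and error sensitivities, and constant noise handles those adequately. Run your existing script on each participant, confirm that the fitted learning curves follow the data, and compare the four parameters between coffee and decaf.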